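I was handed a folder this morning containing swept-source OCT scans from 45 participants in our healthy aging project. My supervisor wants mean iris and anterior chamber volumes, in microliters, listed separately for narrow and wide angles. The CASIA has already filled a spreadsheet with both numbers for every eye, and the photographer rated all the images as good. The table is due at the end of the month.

I could just average the columns, but a good image rating tells me little about where the software put its lines. It tends to stop short at the root, where pigment weakens the signal, and at the pupil, where iris and lens run together. I should expect about 3-3.5 µL of missing iris per eye, against a chamber excess near 1%.

So my time goes into the roots first. On each slice, in both angle groups, I will carry the line out to the ciliary body junction. Then I will take in the pupil margin and the back of the pigment epithelium, bring the recess forward to the real apex, and tidy the lens surface. Roots are uncertain even by hand, so I need a second reader.

For N evenly spaced slices, I will multiply each half-slice's area by its centroid's distance from the axis, add all 2N products, and multiply by π/N. If an iris gets smaller, or a chamber shifts by more than a few percent, I will revisit my tracing.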